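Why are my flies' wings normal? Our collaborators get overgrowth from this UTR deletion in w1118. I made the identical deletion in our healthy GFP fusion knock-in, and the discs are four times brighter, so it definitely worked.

My first suspect is the GFP tag. Brighter discs show that the deletion raises protein levels, but not that the protein is fully active. A partly functional fusion can support a healthy fly and still fail to drive overgrowth at four times the dose.

1. The fusion may have reduced activity. Put the original tagged allele over a null or deficiency and compare it with an untagged allele over the same chromosome. That can miss a slight loss, so also stain tagged and untagged discs for a downstream target. Plenty of GFP with little target response points to the tag, and the fix is to make the deletion in an untagged allele.
2. Your background may suppress overgrowth. Backcross the tagged alleles, with and without the deletion, into your collaborators' w1118 for five or six generations. If overgrowth appears, modifiers were responsible.
3. Rearing or scoring may hide the effect. Food, crowding and temperature all change wing size, and a 10% increase is easy to miss by eye. Match their conditions and measure mounted wings.

The quickest way to narrow this down is to get their deletion and its parent and raise them beside your two stocks. Use 25°C unless they did otherwise, seed about 50 larvae per vial in at least three vials, and measure wing area blind in 20 to 30 flies per sex, comparing each deletion with its own parent. If theirs looks normal in your hands, work on conditions. If only theirs overgrows, it is the tag or background.

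From the same vials, run a disc western with an antibody against the native protein, if one exists. Your fourfold increase is relative to the tagged parent, so a tag that lowers baseline expression could leave you below their absolute level.

I would start the untagged deletion in their w1118 now, since you already have working guides and the tag is too close to cross away. Score wings in the untagged flies and keep your GFP pair for measuring expression. If you need to see the protein in overgrowing discs, use an antibody, or try a small tag at the other terminus and confirm that overgrowth survives.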